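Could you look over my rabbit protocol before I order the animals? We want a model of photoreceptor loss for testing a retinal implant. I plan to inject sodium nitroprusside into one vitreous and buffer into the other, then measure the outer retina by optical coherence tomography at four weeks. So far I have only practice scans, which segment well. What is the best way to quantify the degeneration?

The customary choice is to use the buffer eye as the healthy reference, but that works only if the injury stays on one side. In ground squirrels, nitroprusside can damage the other retina too, making a severe lesion look mild or absent by comparison. That evidence is limited and may not carry over to rabbits, so build in a check.

1. Order enough rabbits to randomize a group to buffer in both eyes, with spares for treated animals that fail to respond.
2. Add a session before injection to collect volume scans of every eye. Revisit the same locations afterward, sampling several because damage can be patchy.
3. Express each eye's thinning as (starting thickness − week 4 thickness)/starting thickness.
4. Subtract the buffer-only group's mean from the mean for nitroprusside eyes, using the rabbit as your statistical unit.
5. Test the treated rabbits' buffer eyes against that same group. Ask a masked colleague to count eyes with disrupted outer bands, since a normal average can hide local lesions.

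Until that check is done, do not describe the second eye as normal in your implant work.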